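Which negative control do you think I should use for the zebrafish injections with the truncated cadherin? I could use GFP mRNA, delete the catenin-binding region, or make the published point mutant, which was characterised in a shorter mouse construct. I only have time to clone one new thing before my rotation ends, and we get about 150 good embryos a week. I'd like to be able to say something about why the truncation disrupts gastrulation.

I'd delete the catenin-binding region from your truncated construct. It tests whether the phenotype requires that region, and is more likely to abolish binding than a point mutant validated only in a shorter mouse protein. Keep the membrane anchor, tag and p120 site intact, removing just the distal beta-catenin site.

Use GFP mRNA too, since it needs no cloning. Split each clutch among uninjected, GFP, truncation and deletion, about 35 embryos each, at the lowest dose that reliably gives the phenotype. Score epiboly blind over three clutches.

Check that both proteins reach the membrane at similar levels, since an unstable deletion would also look harmless. If it is expressed but gastrulation is normal, the phenotype requires that region, consistent with beta-catenin sequestration. Leave the mechanism open unless you can check that this exact construct still binds p120, since a deletion can disturb neighbouring contacts. If defects persist, suspect p120 binding or another retained region.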